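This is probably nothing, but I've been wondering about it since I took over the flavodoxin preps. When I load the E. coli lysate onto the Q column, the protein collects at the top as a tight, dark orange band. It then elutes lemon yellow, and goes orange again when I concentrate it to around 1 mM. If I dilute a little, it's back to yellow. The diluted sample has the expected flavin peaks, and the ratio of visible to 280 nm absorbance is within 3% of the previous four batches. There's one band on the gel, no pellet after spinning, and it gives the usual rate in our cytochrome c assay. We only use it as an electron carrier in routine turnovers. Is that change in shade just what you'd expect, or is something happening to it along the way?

That's just what you'd expect, and your protein sounds fine. Oxidised flavodoxin looks lemon yellow when dilute and orange when concentrated. The flavin absorbs most strongly in the blue, around 460 nm, with a weak tail past 500 nm. In dilute solution only the blue is removed, so you see yellow. At 1 mM, or packed into a tight band on Q, the tail takes out some green as well, and what gets through looks orange.

The return to yellow on dilution fits that exactly. Your steady absorbance ratio says the FMN loading matches earlier batches, and the normal cytochrome c rate says it does the job you need. There's nothing to change or test, so aliquot and freeze it as usual.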